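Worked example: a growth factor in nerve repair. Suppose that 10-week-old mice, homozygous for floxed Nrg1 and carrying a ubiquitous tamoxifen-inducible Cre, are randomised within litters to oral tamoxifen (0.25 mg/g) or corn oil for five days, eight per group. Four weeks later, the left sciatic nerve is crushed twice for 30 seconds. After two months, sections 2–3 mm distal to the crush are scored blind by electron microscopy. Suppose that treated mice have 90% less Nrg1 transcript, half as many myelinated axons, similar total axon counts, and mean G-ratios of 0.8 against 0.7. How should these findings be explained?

Similar total axon counts suggest that axons have regrown to the sampled level, so halving the myelinated population points to a problem with wrapping them. The sheaths that do form are also thinner. For the same axon diameter, a G-ratio of 0.8 rather than 0.7 means about 40% less myelin thickness. Both findings fit the role of NRG1 in driving Schwann cell myelination through ErbB receptors.

The groups also differ in tamoxifen exposure and Cre activation, either of which could affect repair independently of Nrg1. However, dosing ends four weeks before injury, allowing many drug half-lives to pass, and about three months before measurement. Cre toxicity is mainly a concern in dividing cells, whereas adult Schwann cells are largely quiescent during dosing. Either effect would have to persist long enough to halve myelination while sparing axon regrowth, which is unlikely. Tamoxifen-treated Cre-positive mice without floxed alleles would test both formally.

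Smaller regenerated axons could also contribute, since very fine axons normally remain unmyelinated. That alone would not readily explain the higher G-ratios, and comparing axons of matched diameter in the existing micrographs would show its contribution.

The findings are best explained by loss of Nrg1 impairing remyelination, leaving fewer and thinner sheaths, with axon numbers preserved 2–3 mm beyond the crush. NRG1 is therefore needed for normal remyelination at two months. Ubiquitous deletion does not identify which cells supply it, and one time point does not distinguish delayed repair from permanent failure.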